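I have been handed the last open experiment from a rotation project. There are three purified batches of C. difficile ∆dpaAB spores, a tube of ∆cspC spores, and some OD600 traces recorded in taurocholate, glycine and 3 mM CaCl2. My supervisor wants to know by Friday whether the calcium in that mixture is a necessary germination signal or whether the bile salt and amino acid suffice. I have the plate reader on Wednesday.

What should my minus-calcium wells contain? Calcium works as a sole co-germinant at millimolar levels, but a few micromolar seems necessary for germination to run at all. If I chelate everything, I lose both functions, and a flat trace cannot tell me which one mattered. So I will simply leave out the CaCl2 and keep my reagents untreated. I will skip Chelex too, since it might cause the same trouble.

Each batch gets 0.2% taurocholate and 50 mM glycine, with or without the 3 mM addition. These spores have no calcium dipicolinate to release, but they respond weakly, so I will compare them against ∆cspC settling and check for phase darkening. If they germinate unsupplemented, the signal is dispensable.

Depletion gets its own plate. I will span 0–50 µM EGTA, crowding points between 2 and 10, and pick the lowest dose that largely stops germination. There I will run buffer, EGTA, equimolar CaCl2, and the pair. Rescue supports a trace requirement, unless that calcium stimulates by itself. On Friday I must avoid saying "calcium-independent," and call the cofactor idea probable but unproven.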